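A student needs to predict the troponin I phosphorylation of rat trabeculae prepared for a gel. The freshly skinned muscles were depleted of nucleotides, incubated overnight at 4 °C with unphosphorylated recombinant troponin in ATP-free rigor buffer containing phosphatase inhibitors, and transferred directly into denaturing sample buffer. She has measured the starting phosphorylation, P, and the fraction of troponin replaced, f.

Count the phosphate by its source. Native troponin makes up 1 − f of the total and contributes (1 − f) × P. Recombinant troponin arrives with none. Calling any phosphate added during incubation K, the final level is (1 − f) × P + K.

K can be substantial when fresh tissue is exchanged with ATP, probably through retained kinases. These muscles had no ATP from exchange through denaturation, so there was no phosphate donor and K is zero. Ordinary dilution applies, and she should use (1 − f) × P.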